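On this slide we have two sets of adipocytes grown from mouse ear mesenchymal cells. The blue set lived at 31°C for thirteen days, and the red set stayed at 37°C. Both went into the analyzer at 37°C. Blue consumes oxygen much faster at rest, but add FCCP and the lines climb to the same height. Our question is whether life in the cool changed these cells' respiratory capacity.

You can't tell yet. Warm cool-adapted fat cells for the assay, and you can hide a higher maximum that you would see at 31°C. Their resting rate is roughly two and a half times the controls' either way, so they look as though they simply spent their reserve.

So run blue and red together at both temperatures, and compare their background-corrected peaks, per unit of DNA, within each. We know this from just one laboratory, so measure the gap yourself. From this slide alone, report the basal rise and call capacity and reserve unresolved.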